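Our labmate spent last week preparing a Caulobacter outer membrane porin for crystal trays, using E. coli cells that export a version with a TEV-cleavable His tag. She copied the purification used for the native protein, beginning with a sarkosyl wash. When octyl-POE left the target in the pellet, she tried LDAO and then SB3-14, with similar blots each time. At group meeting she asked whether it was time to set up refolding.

Refolding is premature until she has tried extracting untreated total membranes. Sarkosyl itself can render a porin insoluble in E. coli preparations, despite working in the native host. She should add 5% Elugent or 1% SB3-14 to small membrane samples, with and without pretreatment, and blot all soluble and insoluble fractions at matched loading, wash included. Evidence across porins is limited, so this check should choose her route. If direct extraction works, she should purify that material before judging its folding, testing cleavage early because SB3-14 can block TEV activity.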